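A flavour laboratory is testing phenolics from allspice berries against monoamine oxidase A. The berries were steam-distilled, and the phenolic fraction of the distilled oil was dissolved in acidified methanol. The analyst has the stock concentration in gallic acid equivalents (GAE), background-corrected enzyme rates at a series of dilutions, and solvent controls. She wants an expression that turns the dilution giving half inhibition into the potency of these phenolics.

Let a stock contain phenolics at concentration G and protein at concentration P. Dilution scales both together. If activity halves when the stock makes up a fraction d of the well, the apparent IC50 is dG, and the well also holds protein at dP.

If effects add, the protein's share of the activity is dP divided by its own IC50. Substituting for d gives:

Protein share = apparent IC50 × (P ÷ G) ÷ protein IC50.

This term matters for tissue extracted directly. Apple flesh in acidified methanol yields enough thaumatin-like protein, even after centrifugation, for a distinct Coomassie band around 33 kDa, and that fraction is itself a monoamine oxidase A inhibitor. Since additivity can fail, one then checks by gel, separates the protein and assays again.

The allspice sample, however, reached the receiver as vapour. Proteins are not volatile, so P is zero and the term vanishes. No further separation is called for. The analyst should fit relative rate against log dilution, read off d, and report IC50 = dG as the potency of the distilled phenolics in GAE.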